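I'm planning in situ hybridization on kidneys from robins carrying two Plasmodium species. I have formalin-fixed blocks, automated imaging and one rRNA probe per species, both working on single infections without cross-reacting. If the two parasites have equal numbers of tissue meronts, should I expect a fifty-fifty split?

That depends on two detection steps succeeding equally often. Methods that recover some sequences better than others skew a mixture however much you sample. Short-read bacterial assemblies, for example, lose transfer RNA genes lying in long repeats, and deeper sequencing doesn't restore them.

Your mechanism would differ, but unlabelled meronts would be just as absent from the tally. If one probe found only half its targets and the other found all, equal burdens would read as one to two.

Probes with controls like yours sometimes do miss meronts in co-infections, so don't count on an even split. For every kidney, stain an adjacent section with a genus-wide probe. From matching regions, get species densities A and B and genus density G. Report A/G, B/G and the unassigned fraction, 1 − (A + B)/G.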